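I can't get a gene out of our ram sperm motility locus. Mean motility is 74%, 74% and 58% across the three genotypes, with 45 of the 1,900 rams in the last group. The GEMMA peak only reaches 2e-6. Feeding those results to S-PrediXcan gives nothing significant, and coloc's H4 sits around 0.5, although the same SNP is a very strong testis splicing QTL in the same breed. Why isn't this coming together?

Your locus looks recessive, and you've been testing it additively. Means of 74%, 74% and 58% put the whole effect in 45 homozygotes. Assuming Hardy-Weinberg proportions, about 500 unaffected heterozygotes dominate GEMMA's additive test and dilute the signal. It keeps about 2q/(1+q) of the chi-square, roughly a quarter at your allele frequency of q = 0.15. S-PrediXcan and coloc then inherit those weakened statistics.

Rerun the region with minor homozygotes coded 1 and everyone else 0, supplied to GEMMA as a BIMBAM dosage file with the same kinship matrix and covariates. Repeat with major homozygotes coded 1, reversing those effects' signs so that all refer to the minor allele, and keep the coding with the smaller P value at each variant. Set -maf 0 and filter on homozygote count yourself, say at least ten, because the default filter can drop recoded variants. If I'm right, the peak should strengthen by many orders of magnitude. Check too that the 45 aren't mostly from one sire, flock or collection batch, and that a few very poor rams aren't driving the mean.

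Then repeat coloc with the unthresholded recessive results against the splicing QTL. Its assumptions are only approximate when the codings differ, so also compare the regional plots and check that conditioning on the splice SNP, coded recessively for motility, removes both signals. In your current output, if most of the remaining probability is on association with splicing alone, weak GWAS evidence is the problem. If it is on H3, take two linked variants more seriously.

Give S-PrediXcan the same recessive results, and include splicing weights, since total expression can miss a splicing change entirely. An additive splicing effect fits a recessive phenotype perfectly well when one good copy makes enough protein, so dosage weights and recessive statistics can identify the same haplotype. Mixing codings makes the gene P values approximate, and picking the better of two inflates significance, so check for inflation away from the peak and require H4 above 0.8.

Your best candidate is already the gene containing the affected junction. Plot testis reads by genotype, see whether the altered transcript shifts the frame or loses a domain, and confirm it by RT-PCR in a few rams of each genotype. If the change looks harmless, map the homozygous segment shared by the affected rams and sequence three or four of them for a linked coding or structural variant.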